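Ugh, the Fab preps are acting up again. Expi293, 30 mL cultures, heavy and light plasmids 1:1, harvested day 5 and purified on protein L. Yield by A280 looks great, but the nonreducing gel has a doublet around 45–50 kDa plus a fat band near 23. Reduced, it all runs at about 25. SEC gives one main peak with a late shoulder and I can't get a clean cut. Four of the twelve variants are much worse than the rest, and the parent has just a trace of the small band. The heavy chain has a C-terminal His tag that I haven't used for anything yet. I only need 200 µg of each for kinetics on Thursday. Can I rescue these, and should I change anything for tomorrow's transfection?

Yes, these should be rescuable with the His tag. The 23 kDa band is most likely free light chain, and the doublet is Fab plus disulfide-linked light chain dimer. Protein L captures all three, and SEC can't separate the dimer from Fab, but only Fab should stick to nickel.

Put each prep into PBS or Tris at pH 7.5 to 8 with 300 mM NaCl and 10 mM imidazole. Bind to 100 to 200 µL of Ni-NTA resin for 30 to 60 minutes, wash with 20 bed volumes at 20 mM imidazole and elute at 250 mM. Desalt into assay buffer, adding SEC if you see aggregate or the Fab will be your analyte. Try the parent and one bad variant first, running input, flowthrough and eluate on a nonreducing gel. You should lose one doublet band and most of the small band. Any small band that persists may be Fab lacking its interchain disulfide, which usually binds normally.

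Remeasure A280 afterward, because your current yields include light chain and would make analyte association rates look too slow. Load everything you have of the four bad variants, since they may fall short of 200 µg, though kinetics often needs much less. If nickel captures poorly, use a CH1 affinity resin.

For tomorrow, keep total DNA constant, try 2:1 heavy to light and purify by nickel or CH1 first. Expi293 medium can strip ordinary nickel resin, so buffer exchange the supernatant or use a resistant resin. The four bad variants probably express or fold their heavy chains less well, so check those plasmids' concentrations and sequences, and run both 1:1 and 2:1 cultures for them. A day 5 harvest is unlikely to help by Thursday, so give the rescue priority.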